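Dear colleague,

The peaks from a folded protein's core can vanish from its magnetic resonance spectrum when the molecules clump. The protein looks unfolded, yet a more dilute sample with mild detergent can show the missing peaks.

Likewise, a plant extract can make intestinal cells leak at low doses and seem harmless at high ones, possibly because its damaging constituents precipitate. In both cases, crowding a clump-prone material gives less to observe.

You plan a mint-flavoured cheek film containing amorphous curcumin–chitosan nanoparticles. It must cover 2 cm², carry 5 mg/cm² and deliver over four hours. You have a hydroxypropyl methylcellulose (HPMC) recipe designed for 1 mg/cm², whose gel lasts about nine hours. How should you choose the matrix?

You too are crowding something barely soluble, and such material can gather into forms that contribute nothing. Curcumin corresponds to the extract, and release to its effect on cells. The particles probably dissolve faster than drug escapes, so it precipitates within the gel. Your low-load recipe would therefore promise far too much.

Five times the loading in this HPMC can release fewer milligrams altogether. Since you need the dose, dilution won't rescue you. Choose a faster-disintegrating matrix, starting with hydroxypropyl starch, which breaks up within about six hours and releases most of its load in four. Changing plasticizer or using additives that help at low loading won't restore release. Cast both polymers at 1 and 5 mg/cm², time their disintegration in simulated saliva, and choose by mass released at the higher loading.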